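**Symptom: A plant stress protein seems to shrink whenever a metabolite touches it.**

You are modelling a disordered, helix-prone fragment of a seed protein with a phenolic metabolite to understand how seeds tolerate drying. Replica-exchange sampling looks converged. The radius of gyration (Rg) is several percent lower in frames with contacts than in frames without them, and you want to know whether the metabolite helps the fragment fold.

Contact-free frames from a ligand-containing simulation do not necessarily reproduce the ligand-free protein. They should at full equilibrium in a large box, but in practice their Rg can be about 1 Å larger, enough to create this symptom. Capture of compact conformations is a proposed cause, and the offset may differ for your protein.

**Check.** Run the fragment without metabolite for a comparable time, with the same force field, box and temperature ladder. In the unscaled replicas, compare this apo ensemble with frames lacking heavy-atom contacts within 6 Å. If their mismatch rivals your apparent shrinkage, that shrinkage is not evidence of compaction. Independent repeats show whether the mismatch persists.

**Remedy.** Quote bound minus apo Rg, combining blocking errors in quadrature. Until apo is available, leave the metabolite's effect undecided.

**If the shrinkage disappears.** Folding may still be favoured. Plot −RT ln P(Rg, Sα) for bound and apo frames, where Sα smoothly counts helical six-residue windows. Compare the fraction that is both compact and more helical than the main apo minimum, and confirm that any increase survives moving both boundaries.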